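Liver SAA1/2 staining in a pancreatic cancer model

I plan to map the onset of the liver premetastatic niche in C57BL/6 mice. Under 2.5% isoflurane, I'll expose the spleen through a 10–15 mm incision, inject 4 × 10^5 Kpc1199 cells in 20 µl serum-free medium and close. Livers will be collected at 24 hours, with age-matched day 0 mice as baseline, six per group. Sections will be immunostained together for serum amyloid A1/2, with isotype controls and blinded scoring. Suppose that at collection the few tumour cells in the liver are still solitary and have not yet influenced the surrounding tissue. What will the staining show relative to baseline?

SAA1/2 staining will very probably be clearly higher than baseline, even though the tumour cells have done nothing to the liver.

The cause is the operation. SAA1 and SAA2 are major acute-phase proteins in mice. Cutting the skin and abdominal wall and handling the spleen releases IL-6 and other cytokines, which induce SAA in hepatocytes within hours. Collection at 24 hours falls near the peak of that response, so expect widespread hepatocyte staining with no particular relation to the solitary tumour cells.

The day 0 mice have had no surgery, so the comparison mixes the effect of the wound with any effect of the tumour. Isotype controls and blinded scoring cannot separate them, because the extra SAA is really there. It could easily be mistaken for the onset of a niche.

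Add sham mice given the same anaesthesia, incision, analgesia and 20 µl of medium, and collect them at 24 hours. Under your assumption, sham and tumour-injected livers should look alike. Include later matched time points, once the surgical response has subsided over several days.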